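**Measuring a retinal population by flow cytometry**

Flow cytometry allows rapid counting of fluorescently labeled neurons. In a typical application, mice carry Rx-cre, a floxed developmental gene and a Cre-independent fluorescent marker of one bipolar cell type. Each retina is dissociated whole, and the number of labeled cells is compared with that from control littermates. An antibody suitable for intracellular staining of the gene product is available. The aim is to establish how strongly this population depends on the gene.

The most consequential decision comes at dissection. Rx-cre can give complete deletion on the nasal side while leaving a mixture of deleted and intact cells elsewhere. Dissociating the whole retina blends these territories. For a gene acting within the affected cells, the measured fractional deficit is approximately the true deficit multiplied by the proportion recombined. Collecting more events does nothing to remove this bias.

1. **Preserve orientation.** Mark the dorsal pole before removing each eye, and label it left or right. Both facts are needed to find the nasal side.
2. **Establish the deletion pattern.** In separate animals, stain oriented wholemounts for the gene product. The nasal preference has been described only qualitatively, in a single colony, and should not be presumed for yours or for another driver. Draw dissection boundaries from this staining without reference to bipolar cell numbers.
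3. **Divide before dissociating.** Place the fully deleted nasal sector in one tube and the remainder in another. Cut controls along identical boundaries, since cell composition varies with position.
4. **Count each sample separately.** Process genotypes together, gate on viable single cells and use counting beads if absolute yields are needed. Count the specific type, since a general bipolar marker could hide its loss.
5. **Lead with the nasal comparison.** Calculate the deficit as one minus the ratio of mutant to control counts. Label results from the remainder as coming from mosaic tissue.
6. **Examine the residual population.** If this type normally makes the protein in adulthood, stain for it after fixation and permeabilization. Cells retaining it escaped recombination. Convincingly negative cells have persisted without it.
7. **Verify in intact tissue.** Use an independent marker on nasotemporal sections, because dissociation can destroy fragile cells.

Secondary losses among other cell types need not track local deletion and should be assessed in all quadrants.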